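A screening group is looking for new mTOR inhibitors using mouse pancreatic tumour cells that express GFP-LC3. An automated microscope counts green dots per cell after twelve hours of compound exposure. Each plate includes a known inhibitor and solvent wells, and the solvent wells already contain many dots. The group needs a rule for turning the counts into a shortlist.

Suppose dots form at rate F and each is cleared with rate constant k. The count settles where F = kN, giving N = F/k. A compound that multiplies formation by a and clearance by b therefore multiplies the count by a/b. In high-flux cells b can exceed a, so selecting only increases could discard real inhibitors. Read the direction from the known inhibitor before setting thresholds. Then retest dot-lowering compounds with chloroquine. Blockade pushes k towards zero, so a fall caused by faster clearance should disappear. Confirm those hits by phospho-S6 loss without chloroquine.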